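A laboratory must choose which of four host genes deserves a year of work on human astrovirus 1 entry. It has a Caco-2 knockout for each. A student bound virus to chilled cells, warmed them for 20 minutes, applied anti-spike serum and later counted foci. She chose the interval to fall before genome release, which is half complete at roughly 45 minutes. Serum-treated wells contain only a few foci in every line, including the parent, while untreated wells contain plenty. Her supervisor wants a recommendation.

A quick reading would discard all four genes because no knockout differs from the parent, when the parental counts are too low to reveal a decrease.

**1. Why was 20 minutes a poor choice, given that uptake comes before genome release?**

The assay records when infection stops being sensitive to a particular antibody treatment, which can be much later than physical uptake. For this virus, expect half-escape at around two hours with polyclonal serum and around one hour with a monoclonal. Genome release therefore sets no upper limit. Concentrated antibody might hinder entry that has already begun, although that explanation is untested.

**2. How should she find a useful interval?**

She should fix the serum, dilution, exposure time and temperature, then warm parental cells for 0, 30, 60, 120, 180 and 240 minutes before adding serum. Time zero should yield almost no foci, and substantial survival points to incomplete neutralization or accidental warming. At each time she calculates:

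Escaped fraction = foci with serum ÷ foci without serum.

She extends the series if counts are still rising, or samples earlier if the first warmed point exceeds 0.5. She then interpolates the time giving 0.5. If calibration is impossible, two hours is a reasonable fallback, but it rests on a narrow base of evidence.

**3. How should the laboratory then choose its gene?**

All five lines should be tested at the calibrated time with identical serum treatment. Each is divided by its own no-serum count, so that a general loss of susceptibility is not mistaken for slow entry. Knockouts with reproducibly lower fractions merit full time courses and an antibody-free check, such as neutral red photoinactivation. Within each assay, she divides the knockout half-time by the parental half-time. A substantial, similar fold delay in both makes a strong candidate. Subtracting one assay's half-time from the other's would not time any real step.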